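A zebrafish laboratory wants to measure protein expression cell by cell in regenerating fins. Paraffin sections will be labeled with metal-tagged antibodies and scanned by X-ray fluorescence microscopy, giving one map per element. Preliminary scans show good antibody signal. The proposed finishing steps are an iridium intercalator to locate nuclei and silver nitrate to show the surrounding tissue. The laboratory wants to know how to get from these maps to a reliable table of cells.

An elemental map records metal wherever it lies, whether bound to its target or sitting in a deposit. Silver nitrate applied after iridium intercalator can create flakes containing both elements, even at 10 µM. Well-separated emission lines cannot help, because both metals really are there.

As a simple model, let N be a cell's DNA-bound iridium signal, C its proper silver signal and F the amount of flake over it. The measured values are Ir = N + aF and Ag = C + bF, with a and b positive. If F is independent of N and C, then:

Cov(Ir, Ag) = Cov(N, C) + ab × Var(F).

Unevenly scattered flakes therefore add positive covariance with no biological cause. Since C remains, the outline can still look convincing. Most importantly, throwing away Ag leaves aF in the nuclear map, where it can imitate nuclei. The remedy is to prevent F by omitting silver, which leads to this procedure:

1. Wash the antibody-labeled sections twice with Tris-buffered saline and give them ten minutes of intercalator.
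2. Wash once in the same buffer for five minutes, remove salts with a brief dip in doubly distilled water, and dry overnight at room temperature.
3. Image cytoplasmic, membrane and matrix markers that work in zebrafish and jointly cover the fin.
4. Put them on a common scale with z = (intensity − P0.5)/(P99.5 − P0.5), where P denotes that channel's percentile. Clip z to between zero and one.
5. Average the well-stained channels and segment this image together with the nuclei.
6. Confirm that iridium follows histone H3 using overlays and Pearson correlations of per-cell means. Inspect the images behind any unexpected correlation.

The model gives the direction of the error only. Its size and chemistry have not been established, and lower silver concentrations are not known to be safe. Spare sections given each stain separately and both together would show what happens in fin tissue.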